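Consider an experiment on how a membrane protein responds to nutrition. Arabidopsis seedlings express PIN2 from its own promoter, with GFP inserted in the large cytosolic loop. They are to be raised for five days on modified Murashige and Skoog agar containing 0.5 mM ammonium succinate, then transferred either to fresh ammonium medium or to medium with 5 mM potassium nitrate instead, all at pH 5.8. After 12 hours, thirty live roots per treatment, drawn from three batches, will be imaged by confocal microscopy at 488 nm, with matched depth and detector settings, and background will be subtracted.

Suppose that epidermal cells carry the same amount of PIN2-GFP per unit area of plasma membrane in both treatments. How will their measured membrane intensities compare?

Let's write the membrane signal as the number of PIN2-GFP molecules in view, multiplied by the brightness of each and by the fraction of their light we collect. We've fixed the density by assumption, and matched depth and settings take care of collection. That leaves us asking whether nitrogen source changes the brightness per molecule.

There is a plausible route, because GFP excited at 488 nm dims when protonated. Ammonium uptake tends to acidify the root's surroundings, while nitrate uptake tends to make them more alkaline. A tag facing the cell wall would sit near its pKa, roughly 6 for common variants, and could change brightness substantially even though both media started at pH 5.8.

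But when we draw the protein in the membrane, our tag is on the cytosolic side, where pH is held at about 7.2 to 7.4. As a rough estimate, a fall from 7.3 to 7.1 would take the fluorescent fraction from 95% to 93%. To lose a fifth of the signal, we would need the cytosol to stay near pH 6.5. That is severe acidification, and we have no reason to expect it with about 1 mM ammonium. Any brief disturbance from the transfer should also have settled by 12 hours.

We might also wonder whether different cell lengths would concentrate or dilute the signal. They could change the total per cell, but we have specified equal amounts per unit membrane area, which is what mean intensity along comparable cell faces reports.

So we should expect essentially the same background-subtracted membrane intensity in both treatments, with a nitrate-to-ammonium ratio close to one and ordinary scatter between roots.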